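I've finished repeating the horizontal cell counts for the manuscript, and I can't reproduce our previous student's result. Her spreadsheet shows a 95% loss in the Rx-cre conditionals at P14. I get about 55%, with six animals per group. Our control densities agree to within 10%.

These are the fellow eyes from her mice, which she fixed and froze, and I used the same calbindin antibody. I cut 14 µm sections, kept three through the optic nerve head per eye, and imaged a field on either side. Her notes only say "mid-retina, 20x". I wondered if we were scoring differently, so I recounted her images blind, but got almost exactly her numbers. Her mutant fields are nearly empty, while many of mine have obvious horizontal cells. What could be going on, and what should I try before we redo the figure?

Most likely you two sampled different parts of a retina with uneven Rx-cre deletion. It can be complete nasally and patchy elsewhere, so her "mid-retina" fields may have been nasal, a region you would miss if you cut dorsoventrally. Matching controls and your blind recount argue against staining or scoring problems.

Find out how both sets of eyes were oriented, and which were left or right. Tile your existing sections from edge to edge, plus hers if they survive, and plot horizontal cells against distance from the nerve head, keeping the two sides separate.

- If loss is consistently strongest on one side or in mid-retina, deletion or the requirement for the gene is regional. Both counts could be right, and you should report by region.
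- If empty patches fall unpredictably, deletion is probably mosaic and her fields happened to favor the gaps, which is easy to do when choosing by eye. Count whole sections instead.
- If your eyes have no empty stretches, recombination may differ between fellow eyes, though that is unlikely to go the same way six times. Check nasotemporal sections first.

Then stain neighboring sections for the targeted protein, if it is expressed at P14, or probe for the floxed exon, to see whether survivors escaped deletion. If sections leave the pattern unclear, oriented calbindin flatmounts from a few new animals will show all of it, including whether your colony has a nasal bias.

I wouldn't keep 95% as a retina-wide figure. Rebuild the panel from blind, systematic counts with one value per mouse for each region, and include an overview showing the unevenness.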